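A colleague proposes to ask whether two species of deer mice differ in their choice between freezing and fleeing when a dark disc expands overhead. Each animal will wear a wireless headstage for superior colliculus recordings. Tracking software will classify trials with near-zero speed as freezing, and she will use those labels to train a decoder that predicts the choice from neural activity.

The decoder needs trustworthy labels. Adult male C57BL/6N mice wearing W2100 transmitters prop them on floors or walls, nose down or head tilted, so resting resembles freezing. Deer mice could conceivably do the same.

She should first film three or four implanted animals per species from the side, without discs, with and without headstages. Added propping or stillness, whether from strain or strangeness, warrants trying lighter or supported hardware and checking whether it made any difference. If ambiguity survives, she should drop the freezing decoder and compare the species' behavior in separate, unequipped animals.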